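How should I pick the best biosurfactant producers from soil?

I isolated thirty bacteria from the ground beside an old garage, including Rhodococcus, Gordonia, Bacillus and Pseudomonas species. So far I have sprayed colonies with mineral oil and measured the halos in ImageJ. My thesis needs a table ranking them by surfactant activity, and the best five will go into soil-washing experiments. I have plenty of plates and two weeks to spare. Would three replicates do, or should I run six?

Run three independent cultures and spend the spare time on a second assay. Your genera are likely to make quite different surfactants, and halos favor those that move easily across agar. One that stays near the cells can be underrated however many replicates you run. Testing a drop of colony extract removes the need for that journey. There is little evidence on how often the rankings differ, so test all thirty, including those with no halo.

1. Spot 5 µL of each culture on two parallel sets of tryptic soy plates with 1.5% agar. Grow both for the same time at a temperature that suits your soil isolates.
2. Mist one set with oil, photograph immediately and measure from colony edge to halo edge.
3. Scrape each unsprayed colony into 500 µL of sterile water and vortex for 10 seconds.
4. Set 20 µL on flat Parafilm, photograph at one minute and measure the drop diameter. Run water and 1% SDS as controls. A wider drop means more activity.

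The remaining advice is reasonable practice, though it has not been validated. If colony sizes vary, match the suspensions by optical density before placing the drops. Include a nonproducer extract to check for effects of cells or medium. Score the diameters as (sample − water) / (SDS − water), and use twofold dilutions if the best extracts plateau.

Rank each assay separately, counting differences within replicate error as ties, then plot one against the other. A small halo with strong spreading suggests surfactant held at the colony. The reverse suggests it has moved into the agar or is too dilute in the extract. Retest both kinds.

Give both columns in your thesis without averaging them. Choose by drops for activity recoverable from colonies and by halos for reach, and label an isolate inactive only if both are negative. Neither gives a concentration, and water may leave very hydrophobic material behind.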